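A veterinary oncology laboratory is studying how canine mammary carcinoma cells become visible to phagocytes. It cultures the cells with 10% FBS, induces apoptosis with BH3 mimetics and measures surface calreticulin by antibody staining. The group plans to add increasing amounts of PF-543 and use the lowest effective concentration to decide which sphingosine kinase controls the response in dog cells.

Suppose calreticulin exposure increases when sphingosine-1-phosphate (S1P) signaling falls below a threshold, T. As a simple model, write that signaling as A + B + M, the contributions from SphK1, SphK2 and the medium.

A SphK1-selective dose leaves B + M. The planned reading assumes that no response means B exceeds T, so SphK2 must be blocked too. But serum contains S1P, and B + M can exceed T even when B is small. The effective dose thus depends on the medium as well as the isoform.

It follows that M should be minimized from the first experiment. Let cells attach for 24 hours, rinse, and titrate PF-543 in 5% delipidated FBS, with ordinary FBS for comparison. Use a submaximal stimulus in each, include unstimulated wells, and calculate separately for each serum:

E = signal with stimulus and inhibitor / signal with stimulus alone.

An E reproducibly above 1 at 100 nM supports SphK1 inhibition being sufficient in that medium. A micromolar requirement that survives delipidation and confirmed SphK1 inhibition favors SphK2 or off-target action.

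This model has only limited support, from human cells. Verify the isoform genetically in the dog cells, and restore M with albumin-bound S1P to see whether E returns toward 1.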